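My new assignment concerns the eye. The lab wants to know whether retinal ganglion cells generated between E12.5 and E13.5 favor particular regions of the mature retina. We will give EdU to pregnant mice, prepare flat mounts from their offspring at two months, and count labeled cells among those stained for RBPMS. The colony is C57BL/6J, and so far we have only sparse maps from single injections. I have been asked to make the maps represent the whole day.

These maps arise when progenitors incorporate EdU during S phase and their descendants retain it into adulthood, so every map requires a pup that was born and nursed. Injecting every four hours would close labeling gaps but could cost whole litters. I will use robust ICR mothers with our males and start with four 15 mg/kg injections six hours apart. That schedule comes from an earlier stage, so I must pilot it through nursing, spacing out fewer injections if stillbirths or abandonment are common. Then I will compare labeling with a single pulse.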